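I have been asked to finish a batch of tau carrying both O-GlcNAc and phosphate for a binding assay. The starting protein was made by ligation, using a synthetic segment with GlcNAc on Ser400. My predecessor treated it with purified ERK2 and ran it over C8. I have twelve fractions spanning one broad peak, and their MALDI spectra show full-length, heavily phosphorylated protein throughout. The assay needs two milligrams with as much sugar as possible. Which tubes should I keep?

A broad peak like this arises because ERK2 leaves a mixture of phosphoforms. That would worry me if O-GlcNAc transferase had supplied the sugar, since it modifies tau incompletely, and C8 no longer enriches its product once the protein is phosphorylated. But my sugar came in with the synthetic segment, so every full-length molecule has it, and purified ERK2 will not remove it. There is nothing to enrich. I will pool all twelve fractions, lyophilize and desalt as usual, then check that I have two milligrams.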